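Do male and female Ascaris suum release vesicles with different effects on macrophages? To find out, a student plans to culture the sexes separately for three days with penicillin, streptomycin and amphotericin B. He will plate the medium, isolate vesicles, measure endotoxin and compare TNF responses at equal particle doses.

A hasty comparison could mistake uneven mycoplasma contamination for a sex difference.

1. Why would his precautions fail? Mycoplasma from the gut can survive those drugs, elude agar and endotoxin tests, and accompany vesicles, adding particles and stimulating TLR2.

2. What should he add? He needs ciprofloxacin at 10 µg/mL during washing and 5 µg/mL throughout culture. Evidence is thin, so flasks without it should be compared for contamination, motility and vesicle activity.

3. Which harvests can he use? He should test every day's collection with a dedicated mycoplasma assay and plating, keeping those negative on both.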